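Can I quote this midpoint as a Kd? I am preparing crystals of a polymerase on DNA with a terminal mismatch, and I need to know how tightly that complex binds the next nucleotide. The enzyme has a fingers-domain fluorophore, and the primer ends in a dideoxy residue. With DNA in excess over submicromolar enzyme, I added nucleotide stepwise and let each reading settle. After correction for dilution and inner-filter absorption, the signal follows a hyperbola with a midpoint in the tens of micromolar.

Yes, report the midpoint as the net Kd of that complex. Fit F = F0 + ΔF[N]/(Kd + [N]), where F is the corrected fluorescence and [N] is the nucleotide concentration. Your enzyme is dilute enough that added nucleotide approximates free nucleotide.

The midpoint to be wary of comes from plotting mismatch extension rates against concentration. It can lie severalfold above the net Kd, even when the hyperbola is clean and release is much faster than chemistry. One possible reason is that a second nucleotide binds weakly and speeds incorporation, so the rate keeps climbing after the active site has filled.

Your primer has no 3′-OH, so there is no incorporation to speed up. Each settled reading reflects an equilibrium that includes both initial binding and enzyme closure, which is just what a net Kd describes.

Give the value with its confidence interval and name the primer, since an extendable one might behave differently. The blocked complex is the one you are crystallizing, so this is the number you need.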